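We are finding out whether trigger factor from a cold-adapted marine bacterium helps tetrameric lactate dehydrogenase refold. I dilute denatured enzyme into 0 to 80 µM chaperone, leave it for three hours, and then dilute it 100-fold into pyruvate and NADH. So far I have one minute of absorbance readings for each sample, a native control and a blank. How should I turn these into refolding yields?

Collect longer traces first. Bound subunits may be almost folded, yet inactive until they assemble. Chaperone carried into the cuvette keeps recapturing them, so the first minute can miss more of the yield with each increase in chaperone.

Pilot the 80 µM sample, reading immediately and then every 10–15 seconds. Try 30–60 minutes, and extend this if the trace is still steepening. Choose an enzyme amount that lets NADH outlast the lag, then keep that amount and the dilution fixed.

Slide a fitting window along each trace to find its own steepest sustained linear decline. Calculate yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope). Report the lag separately, as the time where the fitted line meets the starting absorbance. If NADH runs low first, the yield is a lower bound.

The evidence for this behaviour comes from GAPDH with trigger factor, so check your pair. The lag should grow with chaperone and shrink with more enzyme at a fixed chaperone ratio. Activation should also be much faster than refolding from denaturant, or late slopes may include new folding.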